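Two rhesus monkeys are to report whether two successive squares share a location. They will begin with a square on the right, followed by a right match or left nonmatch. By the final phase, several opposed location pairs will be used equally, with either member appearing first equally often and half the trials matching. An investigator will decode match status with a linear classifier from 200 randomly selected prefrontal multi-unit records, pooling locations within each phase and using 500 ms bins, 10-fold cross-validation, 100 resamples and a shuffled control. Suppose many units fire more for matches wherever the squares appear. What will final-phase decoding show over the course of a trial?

I start from what a cross-validated linear classifier needs: trials whose labels differ only in the variable of interest, and a signal that points in a consistent direction across the pooled conditions. It will exploit anything correlated with the label, and shuffling will not reveal that.

My first worry is location. At the start of training, a match always means a second square on the right, so purely visual neurons could decode it. In the final phase, though, each location appears first equally often and is followed equally by itself or its opposite. Neither square's location alone then predicts the label. A weighted sum of separate responses to the two locations cannot cleanly solve this same-or-different problem either. Chance imbalances should be small, so this confound affects comparisons with the first phase but not the final result.

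Next I wonder whether pooling cancels the signal. It could if units preferred matches at some locations and nonmatches at others. Here many fire more for matches everywhere, which is just what a linear readout needs, and a random sample of 200 should contain plenty of them. Mixing neurons within multi-unit records would dilute the effect, but is unlikely to erase a common preference of the same sign.

Finally, I consider timing. A 500 ms bin that straddles the second square's onset can make information seem to arrive early, by up to about 250 ms if plotted at its centre. That blurs the transition without creating any real advance knowledge.

I expect accuracy near 50%, alongside the shuffled control, during fixation, the first square and the first delay. It should rise clearly above chance once bins include the response to the second square, and remain elevated for as long as the match preference persists. That rise would reflect real match information, although bins around the report may also carry choice and reward signals.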